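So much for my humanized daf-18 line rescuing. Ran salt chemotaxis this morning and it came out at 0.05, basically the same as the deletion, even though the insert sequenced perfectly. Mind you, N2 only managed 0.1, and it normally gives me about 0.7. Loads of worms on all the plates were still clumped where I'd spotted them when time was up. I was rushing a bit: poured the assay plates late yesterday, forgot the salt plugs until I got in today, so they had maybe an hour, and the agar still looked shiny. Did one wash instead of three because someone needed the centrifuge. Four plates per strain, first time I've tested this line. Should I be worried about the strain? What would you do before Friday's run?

No, with N2 at 0.1 the assay failed, so your line is still untested. Wet agar probably trapped the worms, an hour gave little gradient, and leftover bacteria would have encouraged clumping.

For Friday, pour plates at least two days ahead if you can, and dry them until the surface sheen goes. Put the salt plugs on Thursday evening for an overnight gradient. Use well-fed young adults and wash three times, letting them settle by gravity if the centrifuge is busy. Spot them in a tiny volume, wick off the liquid with a tissue and check that they disperse within minutes.

Run an N2 plate first, then all three strains together once it's near 0.7. If N2 still fails, remake the plugs and buffer. Only if N2 recovers and your line stays low would I check transgene expression.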